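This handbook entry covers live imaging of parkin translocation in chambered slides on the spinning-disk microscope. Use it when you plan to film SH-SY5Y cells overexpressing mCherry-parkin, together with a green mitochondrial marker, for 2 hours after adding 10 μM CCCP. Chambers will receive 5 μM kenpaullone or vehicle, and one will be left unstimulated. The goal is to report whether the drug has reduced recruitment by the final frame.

1. Outline puncta with size limits that admit large clusters. These cells can pack parkin into only one or two.

2. Score each cell by summed punctum area and by mean punctum brightness divided by the mean brightness of its other cytoplasm. Both reveal partial kenpaullone inhibition, which average punctum number can fail to show.

3. Do not substitute counts on the strength of the CCCP control. All three measures pass that test, so it cannot establish sensitivity to a partial effect.

4. Tabulate the share of cells without puncta. Their area is zero, but they have no ratio and drop out of its average.

5. Review the mitochondrial movie. Drug-induced changes in clustering could conceivably alter both scores on their own.

6. Match the wording to the measurement. If both scores fall and clustering looks similar, you can write "kenpaullone reduced parkin recruitment". An unchanged count may be described as "likely reflecting smaller, dimmer puncta that persist". Stating that cause as settled, or calling the drug inactive from counts, goes too far. Base the report's conclusion on intensity and area.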